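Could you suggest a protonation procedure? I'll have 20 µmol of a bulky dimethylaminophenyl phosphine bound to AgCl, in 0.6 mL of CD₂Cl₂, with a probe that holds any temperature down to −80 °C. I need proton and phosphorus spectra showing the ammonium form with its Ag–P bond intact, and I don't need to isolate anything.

The usual fear is that exchange will wash out the N–H, but your cold probe and aprotic solvent should take care of that.

Think instead about what arrives with the proton. When a loosely held metal can fall out as a salt, an apparently harmless counterion does nothing to stop it, and precipitation can drag the whole complex apart. A counterion that binds the metal may keep it dissolved and attached.

In your tube the escape product is AgCl. Triflic acid gives that solid and protonates phosphorus, even near −70 °C, so you would get the wrong compound. Untested HBF₄ probably shares the problem, and acetic acid is too weak to protonate the complex.

Use HCl. It gives what is best described as an ammonium/P–AgCl₂⁻ zwitterion, and that extra chloride is probably what saves the bond. After taking reference spectra, add 5 µL of 4 M HCl in dioxane in a dry ice bath, transfer cold, and acquire at −70 °C. Look for an N–H near 10 ppm. Don't discard the sample if its new ³¹P signal is just a hump. Go to −60 and then −50 °C, where a broad Ag–P doublet should emerge with proton decoupling on. Go no warmer, as slow decomposition follows.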